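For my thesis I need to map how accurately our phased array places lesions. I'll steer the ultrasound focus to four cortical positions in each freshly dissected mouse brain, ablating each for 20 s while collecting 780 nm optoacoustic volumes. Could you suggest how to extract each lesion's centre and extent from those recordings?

Search for tissue whose signal goes up and then comes down with the array still firing. That is how the core behaves. Tissue beside it usually flattens off and sometimes gains more, so choosing the peak increase could create a false steering error.

Not every lab finds the same thing. Section a few positions first, including a gentle, non-damaging exposure, and compare their central and surrounding traces with unsonicated cortex, which should be level.

For extent, express voxels as relative change from their median over 10 s of baseline, leaving out any that head down immediately. Average in focus-shaped ellipsoidal shells around the core, then fit exponential heating curves up to switch-off. Select shells with a rise above noise and a poor fit, beginning at R² < 0.95 and refining against your sections. Quote the outermost selected shell's inner and outer radii as a coarse range. It often stops one shell early, and shells that merely flatten can be damaged.

If the sections show lesions at just the positions that turned down, map the rest this way. Otherwise, take your coordinates from histology.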